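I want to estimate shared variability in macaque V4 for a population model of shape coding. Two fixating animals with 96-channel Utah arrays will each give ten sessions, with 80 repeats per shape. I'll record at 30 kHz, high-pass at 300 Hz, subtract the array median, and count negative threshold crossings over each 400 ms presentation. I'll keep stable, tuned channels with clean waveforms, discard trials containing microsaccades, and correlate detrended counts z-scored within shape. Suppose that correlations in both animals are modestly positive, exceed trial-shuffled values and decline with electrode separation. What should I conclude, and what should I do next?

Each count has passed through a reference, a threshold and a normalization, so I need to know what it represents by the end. What could survive those steps and still reach several electrodes at once? The median removes only the signal common to the array. Background voltage shared by a patch of electrodes would remain and could push them across threshold together. Those counts would beat the shuffle, correlate less with distance and recur in both animals, even on channels dominated by clean, tuned spikes. With Poisson-like counts, sharing a tenth of the events would turn a true correlation of 0.10 into about 0.19.

I will conclude only that the crossings are correlated, with their neural share still unknown. Next I will compare each pair's coincidences within ±0.5 ms with chance, which is about 3% at 30 spikes per second. If there is a widespread excess, I will whiten the voltages across channels using covariance from spike-free stretches, redetect events and recompute correlations at matched rates. The model will receive those values, labelled as multiunit, only once coincidences are near chance.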